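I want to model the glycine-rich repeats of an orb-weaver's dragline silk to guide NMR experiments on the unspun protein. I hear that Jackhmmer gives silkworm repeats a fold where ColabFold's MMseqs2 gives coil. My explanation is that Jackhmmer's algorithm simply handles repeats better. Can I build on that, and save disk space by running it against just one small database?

Your explanation is possible, but it is not a safe basis for dropping databases. The two searches normally use different sequence collections, so the program, the databases or both could account for the gap. You might discard the very source of the extra hits.

The effect is known for a Bombyx mori fibroin fragment containing the N-terminal and first repeat domains. For poorly covered spider repeats, Jackhmmer is the best bet, and one fragment will let you check it.

Choose fewer than 1,000 residues, keeping domains intact and repeats unmasked. Search UniRef90, small BFD and MGnify, merge the results, and keep hits with at least 50% query coverage and 20% identity. Run the default search as well, use identical prediction settings, and compare non-gap depth and pLDDT along the sequence.

Coil with almost no coverage tells you nothing about disorder. A fold that emerges with depth depends on the alignment, and needs testing against chemical shifts and NOE contacts in the unspun protein. Make room for all three databases and run that comparison before designing the NMR work around a model.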